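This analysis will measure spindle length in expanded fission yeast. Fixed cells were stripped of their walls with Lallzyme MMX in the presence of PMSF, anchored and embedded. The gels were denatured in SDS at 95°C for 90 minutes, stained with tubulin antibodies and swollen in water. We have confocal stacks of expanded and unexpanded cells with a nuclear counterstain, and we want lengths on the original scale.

Divide each spindle length by the cellular expansion factor, after the usual check that cell width and nuclear diameter grew in proportion. The preparation can stay as it is.

PMSF becomes a concern when proteinase K is kept minimal to spare a fluorescent protein. Lallzyme's contaminating protease then appears to supply part of the homogenization, and blocking it can leave cells small or distorted. Here, hot SDS homogenizes the cells and antibodies provide the signal, so the preparation does not rely on that contribution. We will measure the existing stacks as planned.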